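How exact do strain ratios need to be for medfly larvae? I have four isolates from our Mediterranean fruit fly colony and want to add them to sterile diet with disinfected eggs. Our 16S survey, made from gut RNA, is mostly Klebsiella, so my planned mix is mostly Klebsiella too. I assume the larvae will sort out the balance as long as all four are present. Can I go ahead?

I would resurvey using DNA first. Starting proportions can persist in the gut, and the same strains can either support larvae or give poorer survival than sterile diet, depending on their ratios. Your Klebsiella may dominate the reads partly because its cells hold more rRNA. By cell number, its lead could be much smaller, or another genus could be ahead.

Extract replicate gut pools with a bead-beating soil kit and sequence V3–V4. Confirm that your isolates cover the main genera, then use share = mean DNA abundance / summed means of chosen genera. With only four members, this may boost the leader far past its surveyed range, in which case add isolates. Mix by share from equal-viable-density suspensions in nutrient-free buffer, dosing according to plate counts of normal larval diet.

This default rests on little evidence, and labs have not all seen the same pattern. Test it with replicate dishes, comparing survival and weight against both natural-community and germ-free larvae. Culture the survivors' guts, and if performance is poor, cut back the leader before swapping strains.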